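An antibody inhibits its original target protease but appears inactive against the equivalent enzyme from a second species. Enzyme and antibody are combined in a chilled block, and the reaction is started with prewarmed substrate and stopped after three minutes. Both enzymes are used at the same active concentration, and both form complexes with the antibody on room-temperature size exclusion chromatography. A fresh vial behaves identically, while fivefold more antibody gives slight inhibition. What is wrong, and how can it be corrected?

Most likely, the antibody binds the second enzyme too slowly to reach equilibrium in this assay. Cold mixing slows association, and a three-minute reaction leaves little time to catch up, especially if substrate competes for the same site. Size exclusion allows longer, warmer contact, usually at much higher concentrations. Fivefold more antibody speeds binding, which would explain the slight inhibition.

Preincubate enzyme and antibody at assay temperature for 0, 15, 30, 60 and 120 minutes, then start the usual reaction with a small volume of substrate. Give each time point a matched control without antibody, since proteases can lose activity on standing, and include the original enzyme as a positive control. If inhibition grows with time, adopt a preincubation on the plateau and repeat the titration for both species. Check that plateau at a low antibody concentration, where equilibration is slowest.

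If time makes no difference, the next candidate is weaker affinity, because a complex can survive chromatography at micromolar concentrations yet barely form at nanomolar ones. Titrate antibody up to 100-fold higher, with an isotype control, and lower the substrate to Km or below. Measure Km for each enzyme, since the same substrate concentration may compete much more strongly with the antibody on one of them. SPR or BLI at assay temperature would distinguish slow association from fast dissociation.

If inhibition remains poor at demonstrably saturating antibody, it binds the second enzyme without effectively blocking cleavage of that substrate. Try a protein substrate if you're using a small peptide, which can slip past a bound antibody. If that is also cleaved normally, you'll need an antibody selected against the second species.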